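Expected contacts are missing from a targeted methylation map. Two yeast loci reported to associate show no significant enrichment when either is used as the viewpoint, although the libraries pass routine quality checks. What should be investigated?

First check that the loci associate in your strains and conditions. Many contacts require induction, and an array can disrupt a promoter or pore tethering, so compare expression with the untagged parent and move the array if it differs.

Next examine enrichment around each viewpoint, which library checks don't assess. If it is weak, check enzyme induction, array length and competing LacI-GFP, alongside a proven viewpoint.

If it is strong, inspect the partners. M.CviPI needs accessible GpC sites, so nucleosome-covered regions can be invisible, while high background in the no-array control can mask a contact. Test nearby nucleosome-depleted regions by MeDIP-qPCR over an induction time course. If an array within about 3 kb of a pore attachment site gives few distant contacts overall, tethering may limit its reach, so try 7 to 9 kb away.

Fall back on two-color imaging, remembering that loci can overlap microscopically yet lie beyond the enzyme's reach.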